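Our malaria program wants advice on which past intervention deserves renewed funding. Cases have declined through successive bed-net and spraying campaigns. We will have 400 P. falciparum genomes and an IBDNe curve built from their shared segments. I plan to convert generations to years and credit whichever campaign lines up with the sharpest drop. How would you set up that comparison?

You could end up crediting an artifact near generation 20. In simulated declines, segments younger than 1.5 generations partly produce a dip there, and removing them greatly reduces it. A 4 cM cutoff keeps them. Simulate a smooth decline matching your data, save the genealogies, and compare curves with and without those segments.

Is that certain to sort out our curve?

No. Results differ between labs, hence your own simulation, and real segments lack the ages needed for removal. Give the program the overall trend, and credit a campaign only with independent evidence, such as prevalence surveys.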